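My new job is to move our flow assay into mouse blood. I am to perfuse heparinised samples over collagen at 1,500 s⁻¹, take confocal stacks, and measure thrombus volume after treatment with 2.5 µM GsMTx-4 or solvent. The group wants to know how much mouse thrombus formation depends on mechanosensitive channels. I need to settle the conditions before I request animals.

This is whole blood, so I should expect the platelets' ATP-gated P2X1 channels to be working. That matters because GsMTx-4 cuts P2X1 calcium responses by about 40% in washed human platelets, and blocking P2X1 with NF449 shrinks human thrombi by roughly a third. With solvent as my only comparator, I could overstate the mechanosensitive contribution.

The design that addresses this works in human blood with PPACK, on collagen at about 1,000 s⁻¹. Even there, the degree of P2X1 block by each drug is inferred from washed cells. I am changing species, anticoagulant and shear, so I cannot borrow the effect sizes, and I need these steps.

First, I will prepare washed mouse platelets with external calcium and 0.32 U/mL apyrase to prevent P2X1 desensitisation. I will confirm that they respond to 10 µM α,β-methylene ATP and that 1 µM NF449 abolishes the response. That verifies the antagonist in washed cells.

Second, I will compare NF449 with vehicle in matched blood samples under my flow conditions. If volume falls, I need four arms. If it does not, I still keep four, unless I can show that NF449 works in this blood and that I could have detected a drop much smaller than the peptide's.

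Third, I will divide each blood pool into vehicle, 2.5 µM GsMTx-4, 1 µM NF449 and the combination, with equal solvent throughout.

Fourth, I will calculate the total effect as 1 − (GsMTx-4 volume/vehicle volume), and the action beyond P2X1 as 1 − (combination volume/NF449 volume). I will state both denominators, since NF449 may leave less thrombus to inhibit. I will not call the difference off-target action, because mechanosensitive channels might themselves feed P2X1 by promoting ATP release, though that is untested.

I will request enough blood for the checks and all four arms.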